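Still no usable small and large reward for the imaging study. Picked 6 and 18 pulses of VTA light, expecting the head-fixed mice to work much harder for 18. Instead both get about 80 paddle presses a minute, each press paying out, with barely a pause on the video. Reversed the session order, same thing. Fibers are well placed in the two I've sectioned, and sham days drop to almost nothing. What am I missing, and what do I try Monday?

You've most likely hit a ceiling on press rate. When every press pays, even a modest reward can keep a mouse going flat out, so 80 a minute can't tell you whether 18 pulses is worth more. The other possibility is that 6 pulses already saturates the reward at your power. Your sham days, histology and order reversal make other explanations unlikely.

On Monday, keep 6 and 18 and add a 1 s lockout from the end of each train. Longer trains can sustain pressing across a gap where shorter ones fail. Waits of 3 s or more may suppress both, but this varies between labs, so check yours. Run 10-minute blocks at 0, 1, 3 and again 0 s, one size per session, and compare presses in each block's last five minutes. Lengthen the lockout if both stay high, and shorten it if both collapse. If 18 consistently wins, you already have your pair.

Log presses during trains and lockouts separately, without rewarding them. At 20 Hz, 18 pulses takes about 0.9 s, longer than your 0.75 s between presses, so trains could currently be merging or restarting.

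If lockouts don't separate them, pilot five to ten presses per reward, backing off if both collapse. Or warm up at three to five, then run a progressive ratio (1, 2, 4, 6, 9, 12, 15, 20 and so on), ending after five minutes without a reward or at 45 minutes. Alternate sizes daily for about three sessions each, and compare breakpoints within each mouse.

If they still match, shrink the small reward. Hold frequency and power constant and try 0, 1, 2, 4, 6, 12 and 18 pulses in shuffled blocks of a few minutes, using the lockout. Ignore the first minute of each block, since the previous size carries over. Choose a count giving about half the maximum rate as small, and one just onto the plateau as large. If even two pulses gives maximal pressing, halve the power and repeat.

Failing that, a choice between two paddles is usually more sensitive. For the imaging itself, give each size its own cue and space trials about 8 to 10 s apart so the responses don't overlap, checking first that pressing survives that spacing.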